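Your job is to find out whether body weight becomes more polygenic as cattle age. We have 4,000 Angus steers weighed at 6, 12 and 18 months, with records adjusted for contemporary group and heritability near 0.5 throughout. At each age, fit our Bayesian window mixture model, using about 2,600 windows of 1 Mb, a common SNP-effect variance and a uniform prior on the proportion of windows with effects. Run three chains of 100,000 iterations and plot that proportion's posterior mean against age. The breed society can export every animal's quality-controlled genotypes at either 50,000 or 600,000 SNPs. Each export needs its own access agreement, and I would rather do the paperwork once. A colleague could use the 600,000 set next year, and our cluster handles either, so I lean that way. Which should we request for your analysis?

The quantity I need is the proportion of windows with effects, so the denser panel is only better if it helps me estimate that. There are 2,600 windows either way, holding about 19 SNPs each on one panel and about 230 on the other.

Would the smaller panel miss too much? Linkage disequilibrium within Angus is extensive, and 19 markers should jointly capture much of the common haplotype variation in a megabase. Imperfect tagging could shift the absolute proportion, but I am comparing ages in the same animals with the same markers. Heritability is also steady and contemporary groups are accounted for, so I have no evident change in power with age for extra markers to repair.

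Could the larger panel do harm? Computing capacity is not a problem. Nor does having twelve times as many SNPs necessarily inflate each window's variance, since the common effect variance can shrink to compensate. But that variance trades off against the very proportion I want. Many windows with small effects and fewer with larger effects can explain the same genetic variance, and 4,000 records may separate those possibilities only weakly. The chain has to travel back and forth between them.

That is where density worries me. In a conventional Gibbs sampler, the variance is updated from the current SNP effects, which are then redrawn given that variance. With hundreds of largely redundant effects per window, mostly determined by their prior, each holds the other nearly still. Twelve times as many effects could make this exploration roughly an order of magnitude slower per iteration. The risk is that, after 100,000 iterations, my three posterior means would partly reflect starting values or slow drift, which could pass for an age trend. Three chains might expose that but would not cure it. A sampler that integrates out the effects could avoid it, but I have no indication that ours does.

A colleague's possible use next year does not outweigh that risk to the endpoint for so little extra information. I would request the 50,000 SNP export, with moderate confidence, and start the three chains at widely separated proportions to check that they agree before interpreting any trend.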